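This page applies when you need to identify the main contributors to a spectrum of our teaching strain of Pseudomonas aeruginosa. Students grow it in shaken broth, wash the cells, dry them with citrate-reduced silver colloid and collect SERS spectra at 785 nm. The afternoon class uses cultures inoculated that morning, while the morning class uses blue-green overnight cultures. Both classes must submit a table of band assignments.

A hasty table would credit every band to purines because the cells were washed, or expect the most pigment from the greenest flask. Drying seems to free the cells' contents, so pyocyanin may dominate the afternoon spectra and be insignificant in the overnight ones.

1. Inoculate at optical density 0.15 and sample near 3, 6 and 24 hours, since pigment held by cells may peak in late exponential phase.
2. Bring each harvest to optical density 0.3, because molecules probably compete for limited silver.
3. Wash cells from 1 mL three times in water to clear the medium, add 80 µL of colloid and dry 10 µL drops on foil for 90–180 minutes.
4. Average positions around the ring, as deposits are uneven.
5. Match complete patterns to pyocyanin and nucleobase standards on the same colloid, since single peaks can mislead.
6. Run colloid, medium, filtered last wash and undried-mixture supernatant to distinguish carry-over from release.
7. Repeat in triplicate on three days. The evidence for this schedule is narrow, and our strain may differ.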